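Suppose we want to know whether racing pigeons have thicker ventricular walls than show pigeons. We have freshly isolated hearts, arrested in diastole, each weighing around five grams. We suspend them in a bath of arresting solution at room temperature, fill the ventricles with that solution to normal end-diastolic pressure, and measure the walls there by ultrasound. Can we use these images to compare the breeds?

A wall measurement is only useful if the wall survives preparation. When small bird hearts are frozen with embedding medium inside, even one stroke volume can burst the right ventricle, probably because the contents expand. That is why such hearts get half a stroke volume. But notice that our pigeon hearts are measured in a bath at room temperature. Nothing freezes, and the walls bear only their usual filling pressure. So we use the images as planned, measure matching planes perpendicular to the long axis, and compare breeds after allowing for heart size.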